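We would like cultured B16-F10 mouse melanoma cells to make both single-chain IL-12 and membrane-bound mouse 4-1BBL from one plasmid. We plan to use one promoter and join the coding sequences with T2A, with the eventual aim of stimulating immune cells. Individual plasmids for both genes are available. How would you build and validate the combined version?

Put 4-1BBL at the start of the reading frame, and assay both proteins. Leave its membrane anchor in place, give it no signal peptide and delete its stop codon. Continue through T2A into IL-12, which keeps its signal peptide and carries the only stop codon.

The opposite order is tempting because it keeps T2A's leftover residues off the ligand's receptor-binding end. In B16-F10 cultures, however, it all but eliminates surface staining for 4-1BBL while IL-12 secretion remains good. A cytokine assay alone therefore misses the failure, whose mechanism is unresolved.

Transfect the new plasmid, the mixed individual plasmids and a negative control at equal total DNA, such as 600 ng per well seeded with 10,000 cells. Two days later, measure ligand on intact cells by flow cytometry and IL-12 in the medium by ELISA.

Expect secreted IL-12 and about the same percentage of ligand-positive cells as with individual plasmids. Interferon-gamma induction in spleen-cell co-culture stays severalfold lower, which should not by itself disqualify the construct. With both products confirmed, take it forward.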